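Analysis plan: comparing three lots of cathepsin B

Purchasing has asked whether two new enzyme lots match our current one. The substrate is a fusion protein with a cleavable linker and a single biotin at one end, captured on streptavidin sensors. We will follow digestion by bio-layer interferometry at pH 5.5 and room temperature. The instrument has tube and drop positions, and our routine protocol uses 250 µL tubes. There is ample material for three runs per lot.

We will keep the routine tube protocol. Tubes become a problem when a His-tagged substrate sits on Ni-NTA near pH 5.5. Acid weakens that attachment, intact protein leaches away, and the loss looks like cleavage, so the final wash and digestion belong in 4 µL drops. Our substrate is held by biotin and streptavidin, which remain tightly bound at this pH. Moving to drops would add evaporation without solving anything.

1. Prepare one reaction buffer for the baseline, washes and enzyme dilutions, so that changes in composition do not shift the signal. Keep temperature and shaking constant.
2. Hydrate a fresh sensor for each run and record a 30-second baseline in a tube.
3. Load substrate to the same signal each time, because rates are comparable only at equal loading.
4. Wash in a tube for 60 seconds to remove unbound protein, then record 30 seconds in a second tube of buffer.
5. Move to a tube of enzyme and record the decline. Expect some signal to remain after digestion, since the biotinylated fragment stays attached.
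6. Fit the early linear region, starting with about 2 to 10 seconds and excluding any transfer jump. Calculate the rate in nm/s as −Δsignal/Δtime, less the rate of a buffer blank run in a tube.
7. Run fully inhibited enzyme as a control. Also expose a sensor without substrate to active enzyme, to check that the protease neither sticks to the streptavidin layer nor strips it.
8. Dilute the current lot in series and choose a concentration at which rate is proportional to enzyme. Measure all three lots at that concentration in mixed order.

We will report each new lot's mean rate as a percentage of the current lot's, with its uncertainty. We will not estimate Km or kcat, because substrate concentration on the surface is poorly defined.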